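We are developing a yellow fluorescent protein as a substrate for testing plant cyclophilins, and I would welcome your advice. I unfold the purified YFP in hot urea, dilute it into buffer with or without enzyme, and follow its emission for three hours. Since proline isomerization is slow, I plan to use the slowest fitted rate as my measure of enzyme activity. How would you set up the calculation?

You could end up calling an active cyclophilin inactive, because the slowest phase may be limited by chromophore oxidation. Purified fluorescent proteins can apparently include immature molecules that mature after refolding, typically giving 10–20% of the recovered light. For GFP, this runs near 0.02 min⁻¹, roughly eight times slower than the proline-limited phase.

Start by measuring your YFP's own maturation rate. Include 5 mM dithionite in the hot urea, dilute 100-fold into aerated assay buffer without dithionite, and fit one rising exponential to obtain kmat. Aim to run every trace for about 3.5/kmat, which is five half-times, and correct for bleaching against undenatured YFP.

Then fit your assay curves with three exponentials, letting the slowest rate float and discarding that term if it is unsupported. If it matches kmat, set it aside as maturation. Judge the enzyme by the middle rate, k2, and calculate the proline-limited fraction as A2/(A1 + A2). A mismatch calls for checks on aggregation or trapped intermediates.

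If kmat lies close to k2, fix the third rate at kmat and regard the amplitudes as uncertain.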